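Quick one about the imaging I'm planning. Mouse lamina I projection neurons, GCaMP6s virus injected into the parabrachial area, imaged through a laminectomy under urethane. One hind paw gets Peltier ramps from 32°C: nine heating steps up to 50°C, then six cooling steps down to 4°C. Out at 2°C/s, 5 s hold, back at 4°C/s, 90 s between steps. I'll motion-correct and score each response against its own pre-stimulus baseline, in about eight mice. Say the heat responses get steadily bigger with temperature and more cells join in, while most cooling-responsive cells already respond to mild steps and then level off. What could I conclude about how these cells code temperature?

Your order is fixed, so stimulation history travels with temperature, and cooling always follows 50°C. I doubt that explains this pattern, though. Each heat step follows only milder ones, and just the last few are noxious. Five-second holds should cause little sensitisation, while 90 seconds at 32°C allows cooling responses to recover from most adaptation. History might nudge amplitudes, but is unlikely to create such different curves.

If it's consistent across mice, you can conclude that these neurons encode heat intensity through both larger responses and recruitment. Most cooling-responsive cells have mild thresholds and calcium responses that plateau, so they signal cooling sensitively but distinguish its intensity less well.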